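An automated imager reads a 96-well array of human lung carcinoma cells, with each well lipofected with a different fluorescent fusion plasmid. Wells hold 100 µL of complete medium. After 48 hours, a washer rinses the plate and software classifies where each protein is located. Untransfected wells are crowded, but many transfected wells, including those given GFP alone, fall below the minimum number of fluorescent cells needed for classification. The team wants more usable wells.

Start with what produces a usable cell. It must be present, alive and expressing, so the yield is Y = N × v × p, where N is the total cell count, v is the viable fraction, and p is the positive fraction among viable cells.

The washer removes detached cells before imaging, so the instrument cannot measure v for the whole well. Depletion with GFP alone points to the transfection itself. Lipofection can activate caspases and kill half or more of a sensitive population, even in complete medium. Using less lipid may raise v at the expense of p, while taking more images changes neither.

If apoptosis is what lowers v, inhibiting caspases should raise it without reducing the plasmid dose. It can raise p as well, although the reason is unresolved. These gains multiply, so doubling both would quadruple Y. Since death is irreversible, protection should precede the complexes and continue afterward. The procedure follows from this.

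1. Make a 50 mM solution of Q-VD-OPh in DMSO.
2. Calculate stock volume as final concentration × medium volume ÷ stock concentration. For 10 mL at 100 µM, use 20 µL, which gives 0.2% DMSO.
3. Replace the medium with 100 µL of this mixture per well, wait 20 minutes, and add the complexes.
4. Maintain the inhibitor until the 48-hour reading, including during any refeeding.
5. On a pilot plate, test 10, 30 and 100 µM against matched solvent in triplicate, with untransfected references.
6. Bypass the washer for that plate. Combine loose and adherent cells, measure N, v and p by counting, dye exclusion and fluorescence, and select the lowest dose that maximizes Y. Verify reduced sub-G1 DNA in parallel wells.

The pilot matters because evidence across lines and formats is limited, and caspase-independent death will persist. Exclude constructs meant to report caspase-dependent events, and be cautious with proteins that relocate under stress.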